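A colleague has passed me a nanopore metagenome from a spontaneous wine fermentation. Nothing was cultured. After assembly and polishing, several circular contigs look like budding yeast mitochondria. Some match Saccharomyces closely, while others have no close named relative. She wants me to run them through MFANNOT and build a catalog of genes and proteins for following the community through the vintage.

These contigs may use different codes, but I can call coordinates on all of them with `-g 4`. Choosing the yeast setting, table 3, would let MFANNOT start genes at stray AUA codons in the AT-rich flanks, padding my catalog with false N-termini that no stop-codon filter would catch. The two tables terminate identically, so switching will not break genes.

Translation I must decide contig by contig. Saccharomyces gets table 3. For the unknowns I'll run Codetta, taking table 3 if CUN means threonine and table 4 if it means leucine. Where CUN is reassigned but AUA still looks like isoleucine, I'll consider a custom table. Rare codons give weak evidence, so I'll look at conserved alignment columns too.

Only true table 4 contigs keep their MFANNOT proteins. For the rest, I'll splice the exons, retranslate and relabel the records. My last pass will cover AUG starts, N-terminal agreement with curated homologs, and any truncations, readthroughs or bad introns.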